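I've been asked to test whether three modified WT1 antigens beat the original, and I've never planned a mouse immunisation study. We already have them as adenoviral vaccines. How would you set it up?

I'd compare T cell responses first, then take only the winner into tumour challenge.

1. Get ethical approval and define a win beforehand, say double the original's response.
2. Titrate all vectors together for particles and infectious units, and confirm expression.
3. Use C57BL/6 mice aged six to eight weeks in five groups: the original, three variants and an irrelevant vector. Eight per group is a reasonable start, refined using pilot variability.
4. Pilot the original at 10^7, 10^8 and 10^9 particles, four mice each, adding 10^10 if responses are weak. Choose a submaximal dose, since saturation hides improvements.
5. Give one intramuscular dose, 25 microlitres per hind leg. Randomise across cages and blind the samples.
6. Take spleens on day 14 for interferon gamma ELISpot, using 250,000 cells per well and overlapping native WT1 peptides at 1 to 2 micrograms/ml each. Include DMSO and positive controls, and use intracellular staining to separate CD4 from CD8 responses.
7. Compare each variant with the original using Dunnett's test on log-transformed responses, then repeat with fresh lots.

Even diluted adenovirus can hide an advantage, possibly because each transduced cell still makes ample antigen. Unless only adenoviral performance in mice matters, retest tied variants before dropping them, using a weaker format (say 1.5 micrograms of mRNA in lipid nanoparticles, prime and boost) or, for presentation changes, human dendritic cells.

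Check whether your WT1 is human or mouse, because only responses to mouse sequences show that you've overcome tolerance. If the modifications target HLA-A2 epitopes, use HLA-A2 transgenic mice instead. Freeze spare splenocytes for epitope mapping.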